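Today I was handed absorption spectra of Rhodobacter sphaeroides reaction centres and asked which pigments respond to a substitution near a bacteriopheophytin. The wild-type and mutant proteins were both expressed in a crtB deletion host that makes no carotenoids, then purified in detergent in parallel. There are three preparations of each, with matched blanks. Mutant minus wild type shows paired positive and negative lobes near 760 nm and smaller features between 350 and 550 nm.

A difference spectrum includes every pigment that differs between two tubes, whether or not it belongs to the protein. That causes trouble when purified photosystems bring along unequal amounts of loose carotenoid, which can pass for a mutation effect at 350–520 nm. In that case I would put both samples through an additional gentle gradient and see what persisted.

Here, though, the host makes no carotenoids, so neither sample has any to bring along. An extra spin for that purpose would cost time and protein and settle nothing. I can work with the spectra I have.

I will correct the baselines, normalize on a band the substitution leaves undisturbed, and subtract wild type from mutant. Subtracting the wild-type preparations from one another will show me how large a feature must be before I believe it. The paired lobes near 760 nm suggest a shifted bacteriopheophytin band. That pigment also absorbs in the near ultraviolet and around 530–545 nm, so I will check whether the smaller features fit the same assignment, and report those that exceed the scatter.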